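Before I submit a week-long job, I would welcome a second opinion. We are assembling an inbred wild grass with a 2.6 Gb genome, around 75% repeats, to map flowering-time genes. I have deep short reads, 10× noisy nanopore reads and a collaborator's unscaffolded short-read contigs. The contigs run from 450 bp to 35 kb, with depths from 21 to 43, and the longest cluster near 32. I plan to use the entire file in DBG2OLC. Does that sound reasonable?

It does, and you can use the whole file. A contig set from a repetitive genome causes trouble when it includes very deep contigs, which are usually collapsed repeats that join unrelated long reads, or shallow and tiny ones that make unreliable anchors. Your ranges show none of those. Every contig exceeds 300 bp, and all lie comfortably between half and 1.5 times the central depth, which for you means 16 to 48. There is nothing to remove on those grounds.

Submit the job with nanopore reads of at least 1 kb. Suitable opening settings are `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`. If you tune them later, watch assembly size as well as N50.

Afterwards, pass that same contig file to the consensus stage and polish the result with your short reads. Assess gene recovery with BUSCO, then confirm that mapped read pairs are mostly concordant, with one peak each in depth and insert size. At this long-read coverage, some of the grass's repeats will stay unassembled.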